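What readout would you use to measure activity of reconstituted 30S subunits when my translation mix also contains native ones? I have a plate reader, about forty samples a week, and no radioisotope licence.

I'd use NanoLuc behind an orthogonal ribosome binding site, with the matching anti-Shine-Dalgarno in your reconstituted 16S. It's sensitive enough for weakly active particles and easily handles forty samples.

Leak varies between labs, so first test the reporter on native subunits alone. If it leaks, try complementing both the standard strong Shine-Dalgarno and the anti-Shine-Dalgarno so native 16S pairs poorly, then supply bS1 and retest. You can also add the C1192U resistance mutation to your 16S and titrate spectinomycin, starting around 100 µM, to suppress native subunits. Run 5 to 10 µL reactions in triplicate at 37 °C with added 50S for one to two hours, then dilute and read in white plates. Include a mock reconstitution without 16S as your background, and a fixed reference batch on every plate.

If your reader lacks luminescence, sfGFP gives cheap time courses with less sensitivity. If you're using unmarked native 16S, neither selection works, so switch to ribosome-free PURE plus purified 50S and subtract the 50S-only signal.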